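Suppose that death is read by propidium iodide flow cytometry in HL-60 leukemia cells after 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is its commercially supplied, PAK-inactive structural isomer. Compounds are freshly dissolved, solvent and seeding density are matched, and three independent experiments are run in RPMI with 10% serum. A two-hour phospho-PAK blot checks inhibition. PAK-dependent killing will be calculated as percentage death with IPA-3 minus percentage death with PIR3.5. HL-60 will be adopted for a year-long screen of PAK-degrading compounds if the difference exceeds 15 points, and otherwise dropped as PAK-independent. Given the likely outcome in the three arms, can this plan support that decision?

Let's see what each arm is likely to give. Vehicle death should be low, and fresh compounds, matched solvent and matched density take care of the usual handling problems. IPA-3 at 20 µM for two days will probably kill a substantial fraction. The subtraction then assumes that PIR3.5 reproduces all of that toxicity except the part due to PAK.

But being inactive against PAK doesn't make PIR3.5 inactive in cells. It is also an aromatic disulfide, able to exchange with protein thiols and disturb glutathione balance, and leukemia cells in suspension can be quite vulnerable to that. Serum might bind some of each compound, but we can't count on it sparing the cells while leaving enough IPA-3 to inhibit PAK. So I would expect considerable death with both compounds, possibly approaching the ceiling.

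Isn't that just what the subtraction corrects for? Only if the two kinds of killing add, and a cell can die only once. If PIR3.5 killed 85%, the difference could never exceed 15 points, even if every cell needed PAK. You would drop a perfectly suitable line.

Would a large difference be safer? Moving the hydroxyl group can change uptake, stability and thiol reactivity, so the isomers could differ by 15 points without any contribution from PAK. Three repeats would simply reproduce that bias. The blot can show that PAK was inhibited at two hours, but not why cells were dead at 48. A lower dose might relieve the ceiling, yet it wouldn't make the isomers equally toxic. And degraders remove scaffolding functions too, so even clean inhibition would only partly answer your question.

This plan therefore can't support either adopting or dropping HL-60. I would base the decision on inducible genetic depletion of the group I PAKs these cells express, confirming protein loss by blot and requiring that a depletion-resistant PAK rescue any killing.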